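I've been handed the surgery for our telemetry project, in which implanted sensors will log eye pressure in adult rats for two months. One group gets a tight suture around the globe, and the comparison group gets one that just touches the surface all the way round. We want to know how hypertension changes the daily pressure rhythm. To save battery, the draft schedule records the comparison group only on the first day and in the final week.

A quiet first day won't tell me much. A loop touching the surface can drive pressure up three to five weeks later, even in adults and even if forceps fit beneath it. I could end up comparing two hypertensive rhythms. I'll tie the comparison loops very slack and confirm that I can see space above the conjunctiva after the last throw. I also need weekly recordings, awake and at a fixed hour. Before operating, I'll require at least 80% of those readings to fall below 20 mmHg, checking that cutoff against our sensors' baselines.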